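A susceptible target looks resistant when the treatment never arrives. Antibiotics, for example, can fail against bacteria inside catheter pieces implanted under rodent skin, probably because host tissue blocks the ends. With the tubing slit open, the same drug can work. The apparent resistance depends on the enclosure.

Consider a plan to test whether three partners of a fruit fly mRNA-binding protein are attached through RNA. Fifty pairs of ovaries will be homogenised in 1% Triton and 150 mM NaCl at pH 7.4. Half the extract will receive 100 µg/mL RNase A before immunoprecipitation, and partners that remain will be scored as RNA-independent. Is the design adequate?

Here too, survival is interpreted without evidence of exposure. The nuclease is the drug, the RNA stands for the bacteria, and the proteins around it for the blocked tube. Any sheltering would inflate the list of RNA-independent partners.

In cultured cells, particles can resist this dose at 150 mM NaCl but become sensitive at higher salt, probably by loosening. The evidence is narrow, so in ovaries this is a suspicion to test. Digest at 150, 450 and 600 mM. Salt is less selective than slitting a tube and may strip partners itself, so include undigested extract at each concentration. A protected bridge should show as a fall in partner per bait, relative to that control, only at high salt. If the control also loses the partner, try an intermediate concentration.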